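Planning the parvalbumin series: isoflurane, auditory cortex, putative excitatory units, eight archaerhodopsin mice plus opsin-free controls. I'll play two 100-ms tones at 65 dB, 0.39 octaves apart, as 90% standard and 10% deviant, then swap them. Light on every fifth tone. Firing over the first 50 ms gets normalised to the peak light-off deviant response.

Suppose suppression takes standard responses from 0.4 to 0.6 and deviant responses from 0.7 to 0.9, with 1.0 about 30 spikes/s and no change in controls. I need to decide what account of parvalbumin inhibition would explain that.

Let's put this back into spikes. Standards go from 12 to 18 spikes/s and deviants from 21 to 27, so both gain 6. Pure gain control would multiply both by 1.5, taking deviants to about 31.5, while inhibition aimed at standards would give standards the larger absolute increase.

Could a ceiling have trimmed the deviant increase? We would need saturation at about 1.35 spikes per 50 ms window. That is below the peak these units already reach without light, and disinhibited cortical cells can fire considerably faster, so it is unlikely. Swapping the tones handles frequency preference, and the unchanged controls argue against light alone.

We should also remember that the usual adaptation index falls from 0.27 to 0.20 simply because its denominator grows. The gap stays at 9 spikes/s, so that fall is no evidence of selectivity.

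The simplest account is roughly subtractive parvalbumin inhibition, removing about the same amount of firing from standards and deviants. It sharpens their relative contrast, while the absolute difference appears to arise elsewhere, such as depressing excitatory inputs or other interneurons. Pre-tone firing under light will tell us how much of this offset is tonic and how much is tone-evoked.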